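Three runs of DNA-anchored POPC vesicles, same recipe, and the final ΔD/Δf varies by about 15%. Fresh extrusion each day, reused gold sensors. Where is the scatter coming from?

The first suspect is different final vesicle coverage, caused by the reused gold taking up different amounts of your anchoring layer. For tethered vesicles, |Δf| is proportional to coverage while ΔD grows roughly as coverage^0.85. Doubling the coverage therefore lowers the ratio's magnitude by about 10%, and explaining all your scatter would take a two- to threefold spread in final Δf.

You can check this with your existing data. Plot log ΔD against log |Δf| for all three runs at the same overtone, zeroed just before vesicle addition, leaving out the noisy first few hertz. If they follow one curve but stop at different points, coverage explains it. Compare at a fixed Δf or, if the slopes are near 0.85, fit ΔD = a|Δf|^0.85 and compare a. Don't extrapolate the ratio to zero coverage: even sparse tethered vesicles interact through the liquid, so the intercept depends on the range you fit.

If the curves are offset, look at the shifts for the steps before the vesicles. Differences above roughly 10% point to the surface, since anchor density changes how many tethers hold each vesicle. Clean the gold with ten minutes of UV-ozone, then five minutes in 5:1:1 water, 25% ammonia and 30% hydrogen peroxide at 75 °C in a fume hood. Rinse, dry, repeat the UV-ozone and functionalize immediately.

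If those steps match, suspect vesicle size, because larger vesicles dissipate more per hertz. Keep the extrusion to a fixed odd number of passes, such as 21, and check each batch by DLS, aiming for diameters within 5% and a PDI around 0.1 or below. If you insert cholesterol-tagged DNA afterwards, lipid losses during extrusion also change the DNA count per vesicle, so measure the lipid concentration and fix the incubation time.

For the next attempt, run one batch on new and reused sensors side by side, then repeat the following day with that batch and a fresh one. POPC vesicles keep for several days at 4 °C, so this separates sensor effects from extrusion effects. Retire the old sensors if only they scatter. Three runs give only a rough estimate of variability, and if some persists, include a reference sample in every run and report your results relative to it.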